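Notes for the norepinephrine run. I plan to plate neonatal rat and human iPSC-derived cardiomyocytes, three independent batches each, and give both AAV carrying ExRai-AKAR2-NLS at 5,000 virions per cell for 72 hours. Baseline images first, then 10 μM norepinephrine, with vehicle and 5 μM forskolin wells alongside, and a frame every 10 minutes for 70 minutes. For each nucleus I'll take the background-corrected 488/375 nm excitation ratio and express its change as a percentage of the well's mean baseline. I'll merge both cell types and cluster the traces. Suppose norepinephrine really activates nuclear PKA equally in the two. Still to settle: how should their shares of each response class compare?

I first want to know whether equal kinase activation would give equal traces. The same AAV dose won't necessarily produce the same expression in rat and human cells, so clusters might sort nuclei by sensor abundance. But both excitation signals come from the same molecule, and its concentration cancels in the background-corrected ratio. Expression would matter if nuclei were so dim that residual 375 nm autofluorescence dominated the denominator, or so loaded that the sensor outstripped the kinase. The sensor is a repeatedly phosphorylated and dephosphorylated substrate, and ten-minute sampling makes small kinetic lags unimportant. I'd expect trouble mainly at the extremes, which I can check by plotting response against baseline brightness.

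I also wonder about dividing by the well's mean baseline. That removes shared optical scaling and avoids noisy individual denominators, but a cell type with higher resting PKA activity would show a smaller percentage change and have less headroom. The difference would have to be comparable to the spacing between response classes to move many nuclei. Nothing given suggests that, and the raw baseline ratios and forskolin wells should expose it, bearing in mind that 5 μM forskolin need not saturate the sensor. The vehicle wells will show any drift from repeated illumination.

Clustering the merged data gives both cell types the same class definitions, without forcing their shares to be either equal or different. So if norepinephrine produces the same distribution of nuclear PKA amplitudes and time courses, I expect roughly equal shares of rat and human nuclei in each class, within batch variation. I'd calculate those shares as fractions of each cell type within each batch, so that unequal cell counts don't masquerade as a difference, and go ahead with the run as planned.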